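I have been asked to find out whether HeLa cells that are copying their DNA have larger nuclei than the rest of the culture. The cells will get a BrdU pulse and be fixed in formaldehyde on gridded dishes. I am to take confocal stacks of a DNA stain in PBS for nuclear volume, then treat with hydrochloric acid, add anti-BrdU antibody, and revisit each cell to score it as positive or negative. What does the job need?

Acid on fixed nuclei makes me pause, because fixation does not stop them from shrinking. HeLa nuclei switched abruptly into water at pH 3.6 lose about 40% of their volume in minutes. That matters whenever sizes, distances or densities come from the acidified sample. If I were making DNA dyes flash for localization microscopy, I would let fresh glucose oxidase buffer lower the pH over three to five hours.

Here, though, every volume comes from stacks taken in PBS, before the acid goes on. Nothing I do to the dish afterward can alter those files. The second visit supplies only a yes or no for each cell, and a smaller nucleus can still give me that. I need neither geometry nor single-molecule images from it.

These are my steps.

1. I will pulse, fix, permeabilize and stain the cells as usual, including a dish without BrdU to define antibody background.
2. I will collect calibrated stacks in PBS, covering each nucleus from top to bottom, and note the grid position of every field.
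3. I will confirm that the stacks are complete and saved before treating the dish.
4. I will add the hydrochloric acid directly, following our normal BrdU protocol, and then neutralize, wash, block and apply the antibodies.
5. I will find the same fields and match cells by grid position and neighbors, leaving out any that have detached or cannot be identified.
6. I will score BrdU against the unlabeled control, and segment the original stacks with one rule for all cells.
7. I will join each score to its original volume and compare the two groups within each independent culture.

The volumes need no shrinkage correction, and a slow acidification would add nothing to them. I will run the protocol as it was handed to me.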